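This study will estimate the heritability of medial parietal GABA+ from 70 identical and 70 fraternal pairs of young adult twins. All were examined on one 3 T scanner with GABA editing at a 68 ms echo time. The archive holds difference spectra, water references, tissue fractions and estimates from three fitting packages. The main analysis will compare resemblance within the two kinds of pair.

The spectral model will be locked before any twin correlations are calculated, because heritability depends on measuring individual differences faithfully. Closeness of fit will not determine the choice. Without a macromolecule term, GABA may expand over both the macromolecules and an unrelated 3.2 ppm signal, erasing the residual while adding variance that the twin model would attribute to genes or environment.

First, we will display each model's average components, baseline and residual against the average spectrum. Models that cover 3.2 ppm with GABA, or raise the baseline at 3.0 ppm, will give way to those that do neither, regardless of unfitted peaks.

Second, we will add a macromolecule Gaussian (3.0 ppm, two protons, 14 Hz full width at half maximum) under a stiff baseline, sum it with GABA, and inspect again.

Third, we will rank-correlate water-referenced estimates, uncorrected for tissue, with grey matter fraction after removing bivariate outliers. We will compare models by bootstrapping whole pairs and discard any that is clearly weaker. This check is indirect, resting on grey matter's higher GABA content, so component shapes will settle close calls.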